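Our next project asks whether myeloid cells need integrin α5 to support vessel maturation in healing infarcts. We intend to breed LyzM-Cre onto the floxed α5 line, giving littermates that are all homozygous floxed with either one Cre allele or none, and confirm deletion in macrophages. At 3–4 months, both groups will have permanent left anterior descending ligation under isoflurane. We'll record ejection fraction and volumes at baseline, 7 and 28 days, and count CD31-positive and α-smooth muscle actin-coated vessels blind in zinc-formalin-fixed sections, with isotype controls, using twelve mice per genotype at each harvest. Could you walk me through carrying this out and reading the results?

Besides deleting α5, LyzM-Cre introduces recombinase and disrupts one Lyz2 copy in the knockouts alone. To mislead, this would have to alter infarct healing appreciably. Heterozygous carriers generally have normal myeloid function, and the cardiotoxicity associated with strong cardiomyocyte Cre expression is not expected here, so Cre-negative littermates are reasonable controls.

Isoflurane depresses contractility but affects both groups alike if depth, temperature and heart rate are matched. The smooth muscle actin antibody also labels myofibroblasts, which isotype controls will not reveal, so only staining that surrounds a CD31-positive lumen should count.

The design can proceed as planned. Confirm macrophage deletion, balance sexes, obtain baseline imaging, and ligate at a consistent level, allowing extra animals for deaths and recording ruptures. Image at 7 and 28 days, fix hearts for a uniform time, and count total and coated vessels per area separately in infarct and border zones. A lower coated fraction with preserved vessel density would indicate that myeloid α5 supports maturation, whereas proportional falls in both counts would indicate reduced angiogenesis. Greater dilation and lower ejection fraction, with comparable initial injury, would show worse remodelling. Unchanged results despite efficient deletion would argue against a major requirement. Conclusions apply to myeloid cells collectively, since neutrophils also undergo deletion.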